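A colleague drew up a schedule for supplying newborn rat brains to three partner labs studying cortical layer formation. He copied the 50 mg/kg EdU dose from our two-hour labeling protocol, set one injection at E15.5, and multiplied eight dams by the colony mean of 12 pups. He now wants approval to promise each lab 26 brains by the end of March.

Hold off on that promise, because it assumes treated dams will deliver normal litters. A dose tolerated for two hours can cause losses by term, and in rats that risk appears above approximately 25 mg/kg, even with one injection.

Rewrite the protocol for 25 mg/kg before considering a larger order. Between 10 and 25 mg/kg, neuronal labeling remains clear and litter size changes little. As that boundary is not firmly established, start with part of the cohort, count live pups against colony records, and confirm the shipments from that yield.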